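A soft agar well can contain full serum and thousands of viable cancer cells, yet yield almost no colonies, if the cells spent the preceding days in reduced serum. The mechanism is unknown. The general point is that the culture period before an assay can decide its result, however carefully the assay itself is controlled.

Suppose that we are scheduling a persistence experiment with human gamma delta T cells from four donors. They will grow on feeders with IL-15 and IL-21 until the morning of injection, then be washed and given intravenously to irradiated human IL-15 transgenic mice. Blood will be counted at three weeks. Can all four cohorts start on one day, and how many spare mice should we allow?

Both answers depend on the state in which the cells arrive. Cytokine culture occupies the place of the low-serum days, and the mouse that of the agar. The concern here, however, is too much activity. Similarly expanded natural killer (NK) cells can cause donor-dependent, sometimes severe weight loss within 24–48 hours, probably because they remain activated. Gamma delta cells are only suspected of doing likewise. If they do, losses would cluster by donor, and spare mice would not rescue the comparison.

For NK cells, washing followed by 2–4 days without cytokines can prevent weight loss and IFN-γ release, with engraftment apparently intact. Schedule a pilot of that step before fixing dates or numbers. Split each donor's culture, moving half into RPMI with 10% serum alone for the last 48 hours. Compare viability, daily weights under humane endpoints, plasma human IFN-γ and three-week persistence. If resting improves tolerance and preserves persistence, write the same rest into every cohort's calendar, and size the groups from the rested pilot.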